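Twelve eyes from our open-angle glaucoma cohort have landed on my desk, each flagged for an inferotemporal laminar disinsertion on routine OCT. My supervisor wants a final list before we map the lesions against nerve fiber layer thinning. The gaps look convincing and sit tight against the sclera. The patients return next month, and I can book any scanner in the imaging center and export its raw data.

Above all, I must see whether each gap is still there in a polarization-independent image. Repeating the routine scan could simply reproduce a false one, since birefringent sclera can shift light into a polarization that the scanner misses, slice after slice.

I will book a polarization-diversity system, verify reference balance, and take dense volumes. Each acquisition gives me two reconstructions from its complex channels: |E1 + E2|² to imitate the clinic scan, and |E1|² + |E2|² to remove the polarization effect.

Order matters. I need to recover the flagged gap in the imitation first, or its absence could just mean I am looking elsewhere. Then I will compare identical slices and paired en face views. Gaps that close come off my list, and those that persist clear of shadows stay. I expect most to stay, though evidence on that is sparse.

Anyone who misses the visit, or whose gap I cannot relocate, gets listed as "suspected disinsertion; birefringence artifact not excluded." I will run the mapping with and without those eyes.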